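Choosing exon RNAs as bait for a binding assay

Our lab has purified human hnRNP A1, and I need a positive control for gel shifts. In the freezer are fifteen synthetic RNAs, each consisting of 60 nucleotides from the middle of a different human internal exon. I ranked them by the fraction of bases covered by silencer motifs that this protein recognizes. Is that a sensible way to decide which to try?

It is, so keep your ranking. Comparing motif coverage with the adjacent introns matters when you are telling real exons from pseudo-exons in a genome, where standing out locally is evidence of being spliced. Your tubes will contain only protein and a short exonic RNA. The native introns are absent and cannot affect binding.

Take the top few RNAs, plus one with little coverage as a likely weak binder, and titrate the protein against each. Folding can hide motifs, so let the measured shifts settle which becomes your control.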